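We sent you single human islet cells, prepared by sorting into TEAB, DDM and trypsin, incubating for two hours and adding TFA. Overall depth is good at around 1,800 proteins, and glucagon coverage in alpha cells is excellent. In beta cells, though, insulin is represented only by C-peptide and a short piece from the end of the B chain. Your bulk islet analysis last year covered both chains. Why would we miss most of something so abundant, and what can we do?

The likeliest reason is that your preparation has no reduction step. Insulin's A and B chains are joined by two disulfide bonds, with a third inside the A chain. Trypsin leaves that core as one large linked species, which a standard search won't identify. C-peptide and the end of the B chain contain no cysteine, so they are exactly what we would expect to see. Glucagon has none either, and the bulk samples were presumably reduced and alkylated.

For the next batch, I would do the following:

1. Add fresh DTT to your usual mix, starting at about 1 mM.
2. Digest as usual, acidify promptly to about pH 2 and keep cold. Acid suppresses reoxidation, so you can skip alkylation.
3. Tell us which wells were treated, so that we search them with unmodified cysteine and check that the acquisition range covers the long insulin peptides.

DTT alone doesn't work in every lab, so try this first on a dozen beta cells alongside a dozen prepared the current way, with a few no-cell wells to measure free insulin in the suspension. Recovery of the main B-chain peptide would confirm the explanation, and you will see any change in overall depth. The A chain may stay weaker because it ionises less well.

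If recovery stays poor, sort into TEAB and DDM without trypsin, with about 1 mM neutralised TCEP, and heat at 60 °C for 30 minutes. Seal well and use a heated lid to limit evaporation. Cool, add chloroacetamide to about 5 mM, and leave for 30 minutes at room temperature. Add trypsin, then digest and acidify as usual. These concentrations generally need no clean-up. We would search those wells with carbamidomethylated cysteine.

If you have uninjected digests, reducing a few with TCEP and searching with unmodified cysteines is a quicker test. Bring the pH back up with TEAB first for efficient reduction, then reacidify. We can also look for the linked species by mass in the existing files.

If you only need to identify beta cells, the present data are sufficient. For quantifying insulin, keep the B-chain fragment and C-peptide separate, and bear in mind that proinsulin can contribute to the tryptic C-peptide signal.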